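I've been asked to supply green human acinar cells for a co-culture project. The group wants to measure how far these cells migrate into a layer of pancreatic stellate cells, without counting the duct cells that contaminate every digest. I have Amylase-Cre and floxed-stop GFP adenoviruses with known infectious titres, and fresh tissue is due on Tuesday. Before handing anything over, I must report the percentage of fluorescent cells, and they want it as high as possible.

I should give the cells both viruses overnight at 4°C on Tuesday, and warm them only after washing on Wednesday.

My instinct was to use the incubator, but the cells would start losing their acinar programme there, including the promoter I need for Cre. Constitutive GFP would avoid that dependence, but it would mark the duct cells too. Refrigeration holds the differentiated state while the vectors are delivered. A three-hour shortcut isn't dependable, so I'll allow the full night.

I'll need cold, serum-free Advanced RPMI with antibiotics, and a volume of each stock equal to 100 times the cell count divided by its titre. After the wash, the cells go into 5% serum at 37°C. There is no point looking for fluorescence on Wednesday morning, since chilled cells make almost no reporter. I'll count on Monday, hoping for somewhat under a third.

That expectation rests on little evidence, so I'll infect a spare portion warm for comparison. I'll also verify specificity early and tell the group that the cells will still become duct-like once warm.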